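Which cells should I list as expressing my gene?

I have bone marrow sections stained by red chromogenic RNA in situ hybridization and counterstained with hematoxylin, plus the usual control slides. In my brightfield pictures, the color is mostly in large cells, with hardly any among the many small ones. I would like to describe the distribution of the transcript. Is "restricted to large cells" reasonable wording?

What stands out is that your apparently empty cells are the small ones. They have little cytoplasm, so any dots lie against dark, crowded nuclei, where they are easily lost. Large cells with abundant transcript stay visible. Widespread expression could produce exactly your picture.

Before writing "restricted," revisit those fields with a TRITC/Cy3 filter. The Fast Red type of product used in RNAscope Red fluoresces, so your existing slides are ready to image.

Superimpose the two views, using brightfield for morphology and fluorescence for dot counts. Leave dots on shared boundaries unassigned. Derive your positivity threshold from the negative-probe slide at matching settings, and be suspicious of signal that is diffuse or shows in the green channel too. A cell is "not detected" only when it fails that threshold and your positive control shows intact RNA.

Then give percent positive and signal strength separately for large and small cells. This effect has only limited, qualitative support, so compare both readings of your own cells to learn how much it matters.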